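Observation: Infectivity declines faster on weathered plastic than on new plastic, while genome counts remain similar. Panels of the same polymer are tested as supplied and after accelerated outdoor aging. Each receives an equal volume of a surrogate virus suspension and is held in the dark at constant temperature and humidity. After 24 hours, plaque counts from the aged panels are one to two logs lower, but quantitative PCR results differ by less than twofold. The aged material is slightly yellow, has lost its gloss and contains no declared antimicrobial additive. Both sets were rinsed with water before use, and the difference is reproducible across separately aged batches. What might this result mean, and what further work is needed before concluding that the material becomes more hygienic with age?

Similar genome counts suggest inactivation rather than poor recovery. However, drops usually spread further on weathered plastic, leaving less virus per wetted area, and sparser deposits can lose infectivity sooner. Peroxides, acids or other weathering products could also damage capsids or envelopes while sparing the short PCR target.

1. Measure drop footprints and drying times. Run time courses with the same dose and volume over equal wetted areas, and at a tenfold lower dose. If the gap closes, spreading probably explains it, a benefit that may apply only to splashes.
2. Exclude killing after elution. Spike virus into eluates from blank aged and new panels, check host cell health, and validate a neutralizer if titers fall.
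3. Measure surface pH and peroxides, and test whether prolonged soaking, buffering or catalase removes the effect.
4. Repeat with organic soil, cleaning cycles, natural weathering, other viruses and bacteria.

A hygiene claim also needs touch transfer and cleanability data, as roughened plastic can retain more contamination.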